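Subtraction credits one target with everything a blocker does. Catalase, added to honey to destroy antibacterial peroxide, can also weaken a second antibacterial, methylglyoxal. The activity lost is all counted as peroxide's, so its share comes out too large.

Similarly, S0859 is applied to neurons to inhibit bicarbonate transporters, but can also silence GABA-A receptors. Changed firing may then be wrongly ascribed to transport. In both cases, two affected processes feed one measurement.

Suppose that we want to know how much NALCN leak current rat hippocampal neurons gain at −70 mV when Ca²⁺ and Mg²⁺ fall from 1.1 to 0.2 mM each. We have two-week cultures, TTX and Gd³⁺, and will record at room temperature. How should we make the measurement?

Here Gd³⁺ corresponds to catalase, and NALCN to peroxide. In neocortical neurons the second process is probably an outward current, also recruited by low divalents. Unlike methylglyoxal, it opposes the target, so NALCN looks too small near rest. In hippocampus, this is a suspicion to test.

In 1 µM TTX, step from −100 to −50 mV, and subtract the low-divalent response in 10 µM Gd³⁺ from that without. Reversal well below 0 mV signals contamination. In that case, take the difference at −100 mV, where contamination appears minimal, and scale by driving force: −20 pA would become −14 pA at rest. This rough estimate assumes constant conductance and is no upper bound, since NALCN in cell lines can lose conductance with hyperpolarization.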